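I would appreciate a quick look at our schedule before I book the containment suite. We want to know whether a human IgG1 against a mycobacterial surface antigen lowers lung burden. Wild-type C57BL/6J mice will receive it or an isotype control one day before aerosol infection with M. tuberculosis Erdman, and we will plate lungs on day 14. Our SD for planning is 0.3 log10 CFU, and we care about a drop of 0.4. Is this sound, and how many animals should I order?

Your schedule is sound, so book day 14. That date becomes doubtful in mice whose Fcγ receptors have been replaced with human ones. Such animals can have low lung burdens at two weeks even when untreated, which may leave little room to show protection, and they are better read at about three weeks with a second dose. Yours are wild-type C57BL/6J. The concern belongs to the mouse line, and injecting a human antibody does not create it.

For 80% power, you need roughly 16 × (0.3/0.4)² = 9 mice per group. The approximation runs slightly low for small groups, so order ten per arm, plus any you normally use to verify the delivered inoculum.

Assign treatments at random, balance the sexes and expose both arms in the same run. Have someone count the plates without knowing the assignments. Then compare log10 lung CFU between arms and report the difference with its confidence interval. As with any colony count, confirm that controls are high enough above the detection limit for a 0.4 log drop to be visible.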